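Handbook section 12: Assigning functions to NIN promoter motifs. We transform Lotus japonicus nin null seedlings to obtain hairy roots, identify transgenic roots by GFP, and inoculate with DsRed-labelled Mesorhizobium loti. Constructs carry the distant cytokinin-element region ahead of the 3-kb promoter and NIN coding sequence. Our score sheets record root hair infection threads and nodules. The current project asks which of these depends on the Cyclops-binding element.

Each score reflects the combined activity of enhancer and promoter. An enhancer of about 1 kb gives some rescue, but leaves nodule formation vulnerable to a promoter mutation that a longer fragment tolerates.

1. Amplify about 5 kb, keeping roughly 2.4 kb upstream and 2.2 kb downstream of the 472-bp core. This is the decisive step, because it lets nodules form with the Cyclops-binding element mutated.
2. Check the intact construct against wild type, recording the fraction of transgenic root systems with each outcome. Threads alone mislead: with 1 kb, expect them on most systems, but infected nodules only about half as often.
3. Mutate the long construct, count total and DsRed-positive nodules, and confirm by sectioning. The difference reveals organogenesis without infection.
4. Lengthen the enhancer whenever a mutation removes both processes, since weak support could explain the loss.
5. Confirm infection effects in a nodulating, infection-defective mutant if available, to separate the processes.
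6. Test the endogenous element before writing "essential", because its deletion can leave some threads.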